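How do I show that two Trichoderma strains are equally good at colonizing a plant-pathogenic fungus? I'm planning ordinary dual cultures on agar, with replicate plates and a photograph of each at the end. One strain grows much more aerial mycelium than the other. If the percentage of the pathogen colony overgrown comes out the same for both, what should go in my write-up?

Most people would compare percent coverage and call a tie equal colonization, but a view from above measures neither thickness nor buried growth. A strain with thicker aerial growth can colonize more heavily while appearing to cover the same area. Trichoderma can also enter some hosts along the agar, though whether that explains strain differences isn't established.

The mismatch is known, on thin evidence, for an engineered T. guizhouense strain against Alternaria alternata and some Fusarium species. For your fungi it is a risk, which you can check as follows.

1. Set up three or four plates per strain, plus spares, because harvesting destroys the culture.
2. Photograph them five days after adding Trichoderma. Measure coverage by image analysis, which might catch differences your eye misses.
3. Harvest the whole pathogen colony, including the Trichoderma on top. This is the step that matters most, since scraping or sampling one spot leaves out growth you need to count.
4. Extract the DNA and run absolute qPCR with Trichoderma-specific primers and standards of known copy number. Validate the assay first, including a check that pathogen-only DNA gives no signal.
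5. Scale each result up to copies per colony, allowing for dilution and the fraction of extract tested.
6. Note any sporulation. Spores and dead cells contribute DNA, so if extra copies coincide with spores, repeat with an earlier harvest before attributing them to hyphae.

If you also want to locate the growth, a workable method is to label the fungi with different fluorescent proteins, such as mCherry and EGFP, and examine vertical sections of the contact zone at days 3 and 5. That is qualitative and needs transformed strains.

If coverage and copies agree, use coverage routinely for those strains on that host at that time point. Otherwise, report both and leave out the claim of equal colonization.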